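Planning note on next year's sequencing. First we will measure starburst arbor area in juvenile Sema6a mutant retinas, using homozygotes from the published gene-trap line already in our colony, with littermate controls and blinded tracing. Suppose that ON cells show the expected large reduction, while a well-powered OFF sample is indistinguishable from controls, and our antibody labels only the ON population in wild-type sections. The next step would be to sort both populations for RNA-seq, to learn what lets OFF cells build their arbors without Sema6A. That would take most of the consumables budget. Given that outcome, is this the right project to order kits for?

The sequencing project assumes that OFF starburst cells normally do without Sema6A, and that the mutant OFF cells built their arbors with none available. Littermates, blinding and good power make a missed large phenotype unlikely, but they cannot establish that the protein was gone.

A gene trap generally leaves the coding exons in place and depends on diverting splicing into its cassette. Some transcripts can splice around it, in amounts that may differ between cell types. The large ON defect shows that function is reduced enough to harm ON cells. The same pattern would appear if both populations needed Sema6A but OFF cells managed on a small remainder.

The antibody seems to answer this, since OFF cells are unlabeled even in wild type. However, staining in sections has a detection threshold, and a population that makes and needs little protein could both escape labeling and tolerate a leaky allele. The two negative results could therefore share one cause, so their agreement is weaker evidence than it looks. Sequencing ON against OFF cells would return many differences either way, with nothing marking any of them as a substitute for Sema6A.

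Residual function is a plausible risk rather than an established fact, but it is serious enough that the kits should wait. The better next project is to measure OFF arbors with an independent deletion allele verified to eliminate the protein. While those animals are being obtained, an inexpensive RT-PCR across the insertion site in mutant retina can look for correctly spliced transcript. If OFF arbors remain normal in the true null, the sequencing has a sound premise. If they shrink, the independence it was meant to explain does not exist.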